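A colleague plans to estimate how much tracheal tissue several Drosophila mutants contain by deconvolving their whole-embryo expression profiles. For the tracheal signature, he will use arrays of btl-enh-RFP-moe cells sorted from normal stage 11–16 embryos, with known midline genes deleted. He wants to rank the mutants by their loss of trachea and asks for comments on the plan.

The ranking depends on the signature being tracheal, and this one would represent several tissues. Such sorts enrich trachealess just twofold or so and carry prominent amnioserosa transcripts alongside midline ones. Deleting midline genes leaves the other contributions, so a mutant with less amnioserosa could appear to have less trachea.

I recommend a replicated pilot before any fitting. He should set the gate on cells from reporter-free embryos, then run qPCR on sorted and unsorted fractions. The panel needs specific markers for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm, each comfortably detectable in the unsorted fraction. A usable sort concentrates the tracheal markers strongly and leaves only traces of the rest, midline aside.

If the pilot is mixed, a label with better tracheal specificity is the first option, though its advantage remains to be shown. He should pair it with stricter gating and removal of clumps, and pilot again. The signature should come from the sort that passes, with midline genes filtered out at that point.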